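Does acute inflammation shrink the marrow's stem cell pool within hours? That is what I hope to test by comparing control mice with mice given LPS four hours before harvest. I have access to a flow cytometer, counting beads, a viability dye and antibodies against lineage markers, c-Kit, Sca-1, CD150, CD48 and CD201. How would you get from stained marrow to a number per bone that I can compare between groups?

Define the pool without CD201. Stem cells lose much of this marker within four hours of LPS, so using it in place of Sca-1, or adding it for purity, makes a dimmer population look like a smaller one.

For every animal, take live singlets that are lineage-negative, keep those expressing both c-Kit and Sca-1, and finish on CD48⁻ CD150⁺ cells. The number per bone is (final gate events ÷ bead events) × beads added ÷ share of that bone's marrow stained.

Then treat CD201 as a response to measure. With a fluorescence-minus-one threshold, give its brightness, the percentage positive and the counts on either side. The likely picture is an unchanged pool containing more CD201⁻ cells.

That expectation has only thin support, specific to four hours after 35 μg of intraperitoneal LPS in C57BL/6 mice. Check your own Sca-1 and c-Kit profiles for drift. Under other conditions, progenitors may acquire Sca-1 and swell the count, so begin with a short time course that tracks both Sca-1 and CD201.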